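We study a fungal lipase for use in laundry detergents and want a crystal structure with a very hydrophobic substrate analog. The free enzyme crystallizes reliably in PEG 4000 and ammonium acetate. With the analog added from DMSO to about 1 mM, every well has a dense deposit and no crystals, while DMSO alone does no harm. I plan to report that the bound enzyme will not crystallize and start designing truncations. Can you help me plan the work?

That report would blame the enzyme for what may be a delivery failure. An analog that dissolves in neat DMSO can come out of solution in an aqueous PEG and salt drop, heavily enough to suppress crystals. Truncations would not fix that.

First repeat the drop without lipase. If the deposit returns, the analog is the likely source. Resist using less of it for now, as you could lose occupancy.

Instead, take up dry analog to 10 mM in a mixture containing, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, buffered with 5 mM Tris-HCl pH 8.0. Deliver 0.2 µl into a drop made from 1 µl each of enzyme and reservoir. The surfactant is thought to keep the compound in micelles.

This recipe has not been widely validated, so run DMSO drops next to it, with no-enzyme and no-analog controls for each. A lipase may also bind or hydrolyze the surfactant, which makes it especially important that omit density in any crystals matches your analog.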